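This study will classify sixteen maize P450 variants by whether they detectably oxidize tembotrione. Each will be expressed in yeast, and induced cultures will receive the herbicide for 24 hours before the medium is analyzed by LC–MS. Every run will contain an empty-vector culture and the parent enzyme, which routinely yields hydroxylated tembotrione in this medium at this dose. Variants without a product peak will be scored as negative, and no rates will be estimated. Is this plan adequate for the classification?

A second assay format is needed when the first has not been validated for the substrate, because either can miss an active P450. Nicosulfuron, for example, can give product in microsomes and none detectable in culture medium. In this study, the parent enzyme already gives tembotrione product under the screening conditions, so the plan is adequate. We will accept each run in which the parent gives clear product and the empty vector does not. We will use cultures alone and report negative variants as below the detection limit.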